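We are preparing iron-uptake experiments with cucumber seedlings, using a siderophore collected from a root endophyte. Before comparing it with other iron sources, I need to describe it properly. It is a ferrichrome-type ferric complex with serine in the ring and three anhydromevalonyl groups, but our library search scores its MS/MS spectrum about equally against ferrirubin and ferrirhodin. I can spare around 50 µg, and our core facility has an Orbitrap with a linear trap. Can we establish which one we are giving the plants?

Yes, you probably can, but give the facility the iron-free ligand. Ferrirubin (trans) and ferrirhodin (cis) fragment much alike while they hold iron, so further library searches are unlikely to break the tie. Without the metal, their spectra differ markedly.

Begin with part of your spare material, as the removal procedure comes from milligram-scale work. Add excess 8-hydroxyquinoline to the aqueous complex and keep it at 60 °C for 30 minutes. Perform five chloroform extractions, then clean up the remaining aqueous phase on C18.

Ask the operator to infuse it in positive electrospray mode. A shift of 52.91 Da down to m/z 958.47 confirms the protonated free ligand. Have that ion isolated, rather than any metal adduct, and fragmented in the trap at roughly 35% normalized collision energy. Other energies should preserve the overall pattern.

Then see which losses dominate. The trans ligand ejects hydroxyornithine from within its ring (130.074 Da) yet keeps all three acyl groups, so expect a major peak at 828.399. It should sit in a crowded spectrum with 716.35, from acylhydroxyornithine loss, and smaller peaks at 759.39 and 629.31, which involve serine loss. The cis ligand mostly drops acyl groups of 112.052 Da in turn, leaving a simple ladder at 846.42, 734.37 and 622.32.

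Have the fragments measured at a resolving power close to 100,000. A minor cis fragment, formed by losing acyl and water, lies at 828.410, just 0.011 Da from the trans marker. Subtract the fragment mass from the precursor mass to limit calibration error, and see whether you obtain 130.074 or 130.063.

Should the hydroxyornithine loss make you suspect ester linkages, hold a little sample at pH 12 for an hour. Survival counts against esters.

In your methods, write that the geometry was assigned by MS/MS. Only a few compounds underpin this rule, and molecules containing both geometries are untested, so an in-between result calls for authentic standards.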